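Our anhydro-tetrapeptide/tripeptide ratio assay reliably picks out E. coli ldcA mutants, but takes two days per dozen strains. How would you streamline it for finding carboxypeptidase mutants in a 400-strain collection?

I'd keep the ratio, add two precursors for specificity, and move it to 96-well plates with a short targeted LC-MS run. Losing a periplasmic L,D-transpeptidase can also raise the ratio, because the wall then supplies less tripeptide, though redundant transpeptidases may mask this in E. coli.

1. Grow 1 mL cultures in five deep-well plates, each with wild-type, ldcA and blank wells. Harvest at your validated growth phase, before ldcA mutants start lysing in stationary phase.
2. Pellet, wash cold, and extract in 100 µL of water at 95 °C for 10 minutes in sealed PCR plates. Spin and filter. Skip normalizing to cell density, since the ratio largely corrects for it.
3. Monitor your two analytes plus UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide on a 5 minute C18 gradient. With controls, that is about two days of instrument time.
4. Retest high ratios with your original assay. Where UDP-MurNAc-tetrapeptide also accumulates, indicating failed cytoplasmic trimming, sequence ldcA and complement. Otherwise, check digested sacculi for lost tripeptide stems and 3-3 cross-links. Regrow wells where both anhydro signals are weak rather than scoring them negative.

Try your existing dozen strains first to check that the smaller scale preserves the separation.

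If instrument time is tight and hits are rare, pool extracts in fours, provided one mutant mixed with three wild types still stands out. If the strains are already sequenced, test those with ldcA variants first.

This screen will probably miss D,D-carboxypeptidase mutants such as dacA, which are better found by increased pentapeptide in digested sacculi.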